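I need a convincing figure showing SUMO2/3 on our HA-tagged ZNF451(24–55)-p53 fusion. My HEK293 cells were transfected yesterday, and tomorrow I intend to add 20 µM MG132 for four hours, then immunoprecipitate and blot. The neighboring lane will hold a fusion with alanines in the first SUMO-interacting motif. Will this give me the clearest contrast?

Your band depends on free SUMO2/3, and proteasome inhibition shrinks that pool. This is probably why MG132 can weaken modification of such fusions. Harvest tomorrow's main samples untreated. Because not every lab sees a decrease, treat a spare dish and compare SUMO2/3-to-HA ratios after immunoprecipitation, keeping the drug only if it repeatedly wins.

Before making the final figure, mutate the second SUMO-interacting motif in your control as well. Your present mutant can still modify p53 in cells, which would further blur the contrast.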